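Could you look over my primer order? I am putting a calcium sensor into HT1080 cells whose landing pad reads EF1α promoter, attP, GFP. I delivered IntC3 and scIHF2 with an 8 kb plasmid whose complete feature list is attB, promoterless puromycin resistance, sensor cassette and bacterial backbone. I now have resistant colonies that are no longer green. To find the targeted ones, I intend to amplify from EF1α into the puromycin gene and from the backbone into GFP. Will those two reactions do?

Yes, order those primers. The occasion for a different map is a donor that carries attL as well as attB. IntC3 then tends to join the pad to attL and bring in the entire plasmid, so primers designed around attB can miss real insertions. Your feature list has attB as its only att site, and such donors recombine with attP in the ordinary way.

Open your plasmid at attB. The locus should read EF1α, attR, puromycin resistance, sensor, backbone, attL, GFP. The attL in that map is simply a product of the reaction. Your resistance gene lands directly behind the pad promoter, and each of your primer pairs crosses one junction.

Run both reactions on every colony, with parental DNA and water as negative controls. Subclone colonies that give both bands, sequence the products and check the interior by PCR. Before starting calcium imaging, establish copy number with a Southern fragment that reaches into the neighboring genomic DNA, since losing GFP says nothing about additional copies.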